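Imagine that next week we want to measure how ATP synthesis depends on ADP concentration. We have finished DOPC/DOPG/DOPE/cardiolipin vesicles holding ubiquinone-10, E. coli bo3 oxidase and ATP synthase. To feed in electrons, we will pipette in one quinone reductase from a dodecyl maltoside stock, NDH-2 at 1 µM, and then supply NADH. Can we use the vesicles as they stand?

You may remember an enzyme for which this would be a mistake. Detergent-purified ETF:quinone oxidoreductase, added to such vesicles at about half a micromolar or more, impairs their ATP synthesis even though it moves electrons. When we need ATP with that enzyme present, we reconstitute it alongside the oxidase and synthase before removing detergent.

Now look at what is in our pipette. It is NDH-2, and at one micromolar it supports ATP synthesis when added directly to these very vesicles. Sharing a purification detergent does not make two enzymes behave alike.

So we divide one batch among our ADP concentrations, with phosphate and magnesium in the buffer. We add NDH-2, start with five millimolar NADH and follow ATP. Each reaction gets a partner containing gramicidin A at one hundred micrograms per milliliter. That collapses the gradient, so subtracting the partner leaves the gradient-driven synthesis, whose rate we plot against ADP. We will use the vesicles as they stand and add NDH-2 at the bench.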